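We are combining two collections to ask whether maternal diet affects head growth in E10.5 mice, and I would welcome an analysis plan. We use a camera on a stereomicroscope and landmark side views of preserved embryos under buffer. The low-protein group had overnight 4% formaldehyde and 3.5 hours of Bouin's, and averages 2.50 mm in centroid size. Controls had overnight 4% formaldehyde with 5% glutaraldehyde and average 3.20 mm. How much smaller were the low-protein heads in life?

Most people would compare the means directly, perhaps adding 15% to both for shrinkage. Either way, your low-protein heads would look about 22% smaller, but fixation alone could create that gap. Expect Bouin's to take around a quarter off linear size and your control mixture only about a twentieth. This happens in the tube, so a camera records it just as a scanner would.

Begin by dividing each mean by its own retained fraction. Provisionally, 2.50 / 0.735 is about 3.4 mm, and 3.20 / 0.95 is also about 3.4 mm. Do not simply add back the percentages, which undercorrects, or take cube roots, since centroid size is linear. Your apparent diet effect essentially disappears.

Those factors have slender support, and other labs do not always agree, so establish yours:

1. Divide each of several fresh litters between the two fixatives, staging by tail somite count.
2. Image every embryo under buffer before and after fixation, matching its resting position.
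3. Use the same landmarks throughout. For each fixative, divide the fixed mean centroid size by the fresh mean, and redo the correction with that fraction.
4. Superimpose the configurations, regress out somite stage, and find each head's Procrustes distance from its fresh self. Bouin's can alter shape, which no divisor restores.
5. On separate days, reposition and remeasure about ten embryos to confirm that the changes exceed measurement error.

Present raw means, factors and rounded estimates together. Because diet and fixative coincide completely in your collections, a modest real difference remains possible. Settling that requires both diet groups prepared alike, and your control mixture is a sensible choice. If you later move to micro-CT, repeat the checks after scanning, since even heads that hold their size can deform in air.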